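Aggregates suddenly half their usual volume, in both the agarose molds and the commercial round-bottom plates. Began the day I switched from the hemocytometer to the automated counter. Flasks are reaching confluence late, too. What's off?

Your automated counter is almost certainly reporting about twice as many live cells as your hemocytometer did, so you're seeding about half as many. That explains half-volume aggregates in both formats, and flasks running roughly one doubling late.

With a factor of two, the first suspect is the trypan blue correction. Many counters already assume a 1:1 mix, so if you or your spreadsheet still multiply by two, it gets applied twice. Loading undiluted cells while the instrument assumes that dilution does the same thing. Check the setting and make sure the correction happens exactly once.

The next possibility is that you're copying the total concentration instead of the live one, although viability would have to be poor for that to explain the whole gap. The counter may also be scoring debris or dye precipitate as cells. Look at what it has circled on the image, then raise the minimum size, adjust the focus, and spin or filter the trypan blue as needed.

To settle it, count one well-mixed suspension three times by each method, and compare the live concentration on the screen with your fully corrected manual count. If they agree, the error is in your arithmetic afterwards. If the screen reads almost exactly double, check the dilution setting. If it reads high by a variable amount, run a blank of medium and dye to look for false objects. Keep the sample near a million cells per mL, where both methods work well, and mix just before loading.

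Then seed a few wells from each count and confirm that the usual size returns. Half the volume is only about 20% less diameter, so measure from photographs. If the methods still disagree, use the hemocytometer until the counter has been checked with reference beads, since your protocols were built on manual counts. Flag everything seeded since the switch, including any frozen vials, which probably hold half what their labels say.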